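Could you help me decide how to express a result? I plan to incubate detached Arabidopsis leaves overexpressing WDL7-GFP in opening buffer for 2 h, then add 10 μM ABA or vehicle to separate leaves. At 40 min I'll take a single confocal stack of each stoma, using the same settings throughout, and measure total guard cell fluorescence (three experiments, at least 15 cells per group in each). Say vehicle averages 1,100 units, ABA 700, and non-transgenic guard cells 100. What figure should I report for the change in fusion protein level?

The natural figure is a 40% decrease relative to vehicle. The 100 units in non-transgenic guard cells are background, so subtract them from both groups, leaving 1,000 for vehicle and 600 for ABA. The treated cells then have 600/1,000, or 60%, of the control signal. Using the raw readings would give 36% and understate the change.

Could some of that loss be GFP bleached by the laser? To create a difference, the ABA cells would need to receive more light than the controls, as they would if you imaged the same stomata before and after treatment. Here, the groups are separate leaves, and each stoma is scanned once with the same settings. Any bleaching during a stack should remove about the same fraction of signal in both groups, which cancels in the ratio. If each lost 10%, for example, the unbleached values would be about 1,111 and 667, and the ratio would still be 0.60.

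For the uncertainty, calculate the corrected ABA-to-vehicle ratio within each experiment, then give the mean and spread of those three values, treating the experiments as your replicates.

The 40% figure holds. You can report that WDL7-GFP level, measured as background-corrected guard cell fluorescence, was 40% lower after 40 min in 10 μM ABA than in vehicle.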